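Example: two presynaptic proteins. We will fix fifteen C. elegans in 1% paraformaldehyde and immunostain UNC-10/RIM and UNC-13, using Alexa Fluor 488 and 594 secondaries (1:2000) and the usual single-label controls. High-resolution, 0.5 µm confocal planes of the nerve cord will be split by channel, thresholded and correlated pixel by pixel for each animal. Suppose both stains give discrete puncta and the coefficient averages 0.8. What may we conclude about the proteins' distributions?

My first question is how much overlap chance would give in such a narrow structure. The cord is roughly a micrometer wide, and puncta appear roughly 0.3–0.5 µm across, spaced about a micrometer apart. Independent puncta would sometimes overlap, but a correlation coefficient already subtracts the overlap expected from uniform random placement. What remains is their shared confinement to the cord. If each stain independently filled a quarter of the cord, including abundant dark background would raise the coefficient only to roughly 0.25. Reaching 0.8 would need both stains to fill most of the cord, which contradicts the discrete puncta. Shifting one channel a micrometer or two along the cord would show the actual baseline.

Could one label be appearing in both channels? Alexa 488 and 594 are well separated, and bleed-through strong enough to produce this correlation would be obvious in the single-label controls.

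Then I compare sizes. Confocal resolution is roughly 250 nm laterally and 500–800 nm axially, whereas an active zone spans a few hundred nanometers at most and these proteins roughly tens. I can distinguish many neighboring synapses, but proteins 50 nm apart within one would look almost coincident.

I would conclude that UNC-13 and UNC-10/RIM are strongly colocalized at confocal resolution, concentrating largely in the same puncta, consistent with shared presynaptic active zones. The value does not mean that 80% of the molecules coincide, and it does not establish direct binding or identical positions within an active zone.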